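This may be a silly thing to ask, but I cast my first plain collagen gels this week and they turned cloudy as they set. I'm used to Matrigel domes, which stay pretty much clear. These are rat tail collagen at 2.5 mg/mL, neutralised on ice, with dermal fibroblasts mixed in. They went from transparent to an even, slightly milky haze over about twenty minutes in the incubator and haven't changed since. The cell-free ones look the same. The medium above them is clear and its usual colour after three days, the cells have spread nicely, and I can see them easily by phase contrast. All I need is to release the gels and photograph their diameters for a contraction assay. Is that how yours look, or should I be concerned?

That's just how plain collagen gels should look, and there's no need for concern. As neutralised collagen warms, it assembles into fibrils large enough to scatter light, so an even haze developing over twenty minutes is a sign that it has set properly. Matrigel forms a much finer network, which is why it stays clear. With matching cell-free gels, clear medium and well-spread fibroblasts, you can go ahead.

To release them, run a fine sterile needle or thin spatula around the edge, keeping it against the wall, then rock the plate gently until each gel floats. Check that they're completely free, because one stuck spot will make a gel contract lopsidedly. Use the same volume of medium in every well, and change it with a pipette, as floating gels are easily lost to the aspirator.

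Photograph immediately after release, then at about 1, 2, 4, 8, 24 and 48 hours. The early pictures matter because your cells have had three days to build tension, so much of the contraction may happen quickly. Keep that interval before release the same between experiments, and release the cell-free gels too as your negative control.

The haze will help with the pictures, since the edges show up well against a black background with light from the side. Fix the camera directly overhead and include a ruler. If the gels don't stay round, trace their outlines in ImageJ and report the percentage of starting area.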